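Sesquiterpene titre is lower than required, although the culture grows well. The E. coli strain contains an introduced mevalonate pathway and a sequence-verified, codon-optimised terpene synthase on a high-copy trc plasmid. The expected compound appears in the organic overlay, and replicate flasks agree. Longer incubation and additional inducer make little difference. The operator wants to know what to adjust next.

A likely cause is too little synthase. This construct can fall behind the supply of farnesyl diphosphate (FPP), even with a strong ribosome-binding site. FPP inhibits mevalonate kinase, so extra synthase probably both speeds the final reaction and eases feedback. Adding IPTG cannot independently correct the balance, because it also induces the upstream genes.

1. Transfer the synthase, by itself, to a T7 promoter on a higher-copy ColE1-type plasmid. This is the main remedy and should precede work on the medium.
2. Use a DE3 lysogen of the production strain. Without its polymerase, the new construct will not work.
3. Leave the route to FPP moderately expressed, for example from lacUV5 on a p15A backbone.
4. Put the old trc construct into that same host with that same upstream plasmid, and induce both strains across a range of IPTG concentrations.
5. Assay product after 24, 48 and 72 hours. To obtain titre, multiply overlay concentration by the ratio of overlay volume to aqueous volume, correcting for solvent loss.
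6. If assays are available, check soluble synthase and intracellular FPP. The diagnosis is supported if enzyme and titre rise while FPP falls. If FPP remains high, examine folding and catalytic rate. If it is low and titre is flat, examine precursor supply and expression burden.
7. For preparation, a serviceable starting point is a quarter-full flask of Terrific Broth containing 4% glycerol, with one-fifth volume of nonane, held at 30°C for 72 hours after induction.
8. Dry the nonane layer, strip it under reduced pressure and run the residue through silica in hexanes. Avoid dodecane, which is harder to remove.

Expect up to roughly three times the product from a responsive enzyme, but much less improvement from some others. Support is limited to a few synthases in batch culture, so repeat step 4 whenever the enzyme changes. The remedy may not apply to strains supplied only by the MEP pathway.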